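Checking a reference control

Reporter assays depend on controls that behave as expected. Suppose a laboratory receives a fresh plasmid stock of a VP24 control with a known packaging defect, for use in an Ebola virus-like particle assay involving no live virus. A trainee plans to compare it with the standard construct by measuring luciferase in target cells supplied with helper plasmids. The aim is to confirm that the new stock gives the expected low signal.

Helpers in target cells can conceal a difference between supernatants. They do so for Tacaribe deletion-genome interference, which is why that effect is best read in untransfected cells. The trainee, though, is examining an Ebola VP24 packaging defect, and this is known to remain visible in helper-supplied targets. Confirming it requires no change of readout.

The trainee should therefore keep the usual targets, transfer equal volumes, include the normal background control, and accept the stock if its signal falls clearly below that of the standard construct.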